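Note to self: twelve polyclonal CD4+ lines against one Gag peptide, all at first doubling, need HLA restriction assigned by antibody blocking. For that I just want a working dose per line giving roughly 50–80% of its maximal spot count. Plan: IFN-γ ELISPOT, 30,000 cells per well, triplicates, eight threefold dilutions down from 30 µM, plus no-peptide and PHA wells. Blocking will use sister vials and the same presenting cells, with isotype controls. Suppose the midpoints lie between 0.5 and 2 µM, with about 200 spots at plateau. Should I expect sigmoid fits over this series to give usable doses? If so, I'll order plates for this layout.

Eight threefold dilutions from 30 µM reach about 14 nM, with points at 10, 3.3, 1.1 and 0.37 µM covering the likely rise. For an ordinary Hill slope near one, a line with a 2 µM midpoint reaches about 94% of its maximum at the top dose, while a line with a 0.5 µM midpoint falls to about 3% at the bottom. Both ends are thus reasonably defined, and the no-peptide wells anchor the baseline. The 50–80% window runs from the midpoint to four times that concentration, so it contains at least one tested dose.

Polyclonal lines mix avidities and may give shallower curves, leaving the plateau less certain. But a shallower curve also widens the acceptable dose range, and you need only a working dose. A steeper curve narrows the range but defines the plateau better, and neighbouring points still bracket the target. Counting noise is tolerable too. At around 130 spots, Poisson error on a triplicate mean is about seven spots, against a window of 100 to 160. Real wells will vary somewhat more, but the fit draws on the whole series. A plateau of 200 spots is normally countable without serious merging.

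The dose could transfer poorly if the blocking assay used cells with a different culture history or different presenting cells. Sister vials and the same presenting cells address both risks, and isotype controls cover nonspecific antibody effects. Aiming near the middle of the window leaves room for modest variation between runs.

Yes, with those midpoints you should expect usable doses, taking about 65% of each line's fitted maximum. With both controls in triplicate, each line needs 30 wells and 900,000 cells, so the titration fits on four 96-well plates at three lines per plate. Order the plates for this layout.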